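Collection undercounts whenever part of the target ends up somewhere that nobody collects from. Adrenal tumour cells grown in domes of gel, for example, migrate out and form organoids on the surrounding dish. Harvesting only the dome leaves these behind, and a productive culture looks poor.

**Exercise**

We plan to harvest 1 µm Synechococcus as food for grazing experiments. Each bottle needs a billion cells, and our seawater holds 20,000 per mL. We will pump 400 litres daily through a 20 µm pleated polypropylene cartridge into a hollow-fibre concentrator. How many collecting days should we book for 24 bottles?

**Solution**

Dividing demand by supply gives three days, but assumes that everything entering a cleanup step leaves by the collected route. Whatever lodges elsewhere comes straight off the yield.

The concentrate is our dome, and the cartridge is the neglected dish. Cells probably stick among its fibres, leaving us food for only about 16 bottles. Unlike organoids, they cannot be counted on to rinse free, so we should change the filter.

A 20 µm cartridge can lose a third or more of 1 µm cells despite its rating and pleats. Try 35 µm pleated polypropylene, which can recover over 90%, like a 5 µm track-etched membrane. That rests on limited testing, so compare both in the complete rig, multiplying concentration by volume for input and harvest. Confirm with 400 litres of natural water, and book four days if recovery is near 90%.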